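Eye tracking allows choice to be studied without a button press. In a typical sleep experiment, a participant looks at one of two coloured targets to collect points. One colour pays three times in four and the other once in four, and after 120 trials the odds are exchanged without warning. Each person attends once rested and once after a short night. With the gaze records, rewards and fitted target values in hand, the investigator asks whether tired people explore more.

The telling detail is that, once the odds are exchanged, the poorer target is the one the eyes have spent 120 trials learning to select. A saccade to it may be exploratory or merely habitual. If tiredness strengthens habit, the share of lower-valued choices rises with exploration unchanged. Starting the count after the fitted values cross is no remedy, because habit can survive dozens of trials longer.

For each visit, first calculate that share on the plateau before the exchange, where habit and value agree. Then calculate it afterwards, separately for trials on which the practised colour and the other colour are valued lower, giving both denominators. General randomness should raise the rate in both phases. An excess limited to the practised colour after the exchange suggests habit or slow relearning.

This comparison is not a validated correction. Test it on simulated participants who differ only in a slowly fading tendency to repeat choices, and then only in randomness. If the two look alike, report a "lower-value choice rate" with both interpretations.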